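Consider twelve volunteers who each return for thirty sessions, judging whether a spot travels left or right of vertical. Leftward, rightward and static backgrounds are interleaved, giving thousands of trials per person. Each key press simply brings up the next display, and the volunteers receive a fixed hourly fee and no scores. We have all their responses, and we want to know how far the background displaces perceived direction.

A hasty verdict would dismiss these shifts as underestimates, on the grounds that thirty sessions must have trained the illusion away. But recall how that happens. An animal rewarded for physical direction loses reward whenever the background carries its percept across the boundary. Its errors fall mostly on one side, so it learns an opposing criterion, even if ambiguous trials pay at random. There, you would estimate the perceptual shift as the session ran and put the reward boundary on it.

Our volunteers, however, are never told whether they were right, and their pay does not depend on their answers. Nothing tells them which way to compensate, and there is no reward boundary to move.

So go ahead with the ordinary analysis. For each person and background, fit a cumulative normal with a lapse rate, and find the direction that yields half rightward responses. Subtract the static value from each moving-background value, which removes any shared key preference. Then report the mean shifts, with confidence intervals across people.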